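**Keeping the His tag on secreted ACE2**

The full human ACE2 ectodomain (residues 19–740) removes its own C-terminal His tag during insect-cell culture. ACE2 is a zinc carboxypeptidase, an enzyme that trims C-terminal residues. The protein is secreted normally, but much of it has lost its tag by harvest. Nickel purification therefore yields little and anti-His blots are weak, which makes a productive culture look like failed expression.

When you do not need activity, introduce T371W, a mutation that obstructs the substrate pocket, and culture without EDTA. This preserves the tag and yields about 10 mg/L. The mutant remains a dimer and binds the SARS-CoV-1 and SARS-CoV-2 receptor-binding domains about as tightly as wild type. If you rely on another binding surface, compare it with wild type. A little enzyme activity remains.

When you need active enzyme, keep the wild type and add 1 mM EDTA to the culture at baculovirus infection. Purify on EDTA-resistant nickel resin and keep the protein in 100 µM EDTA. Before assaying, dilute the EDTA to 1 µM and incubate with 10 µM zinc chloride for 30 minutes at room temperature. Expect 1 mg/L or less. Even the mutant yields this little with EDTA, so do not combine the fixes.

With another host or construct, grow small cultures with and without 1 mM EDTA. Blot supernatants with anti-His and an antibody against ACE2's catalytic domain, alongside a stably tagged control such as purified T371W. If ACE2 is weak without EDTA, troubleshoot expression. A low His-to-ACE2 ratio that improves with EDTA shows tag loss without identifying the enzyme, so try the appropriate fix. If both ratios match the control, keep your construct and omit EDTA. If both stay low, try T371W or an N-terminal tag.

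The effect and both fixes are established for the full ectodomain with a TEV site and C-terminal His10 tag, secreted from Sf9 cells and harvested at 96 hours. Other hosts, tags or harvest times may also be affected. If the protein in the flow-through still carries its tag, troubleshoot the resin, pH and medium as usual. Practical experience is that the catalytic domain alone (residues 19–615) purifies with an ordinary C-terminal His tag, although it lacks the dimerizing neck.

For the full dimer, use T371W unless you need activity. If you do, use wild type with EDTA and plan for at least ten times the culture volume.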